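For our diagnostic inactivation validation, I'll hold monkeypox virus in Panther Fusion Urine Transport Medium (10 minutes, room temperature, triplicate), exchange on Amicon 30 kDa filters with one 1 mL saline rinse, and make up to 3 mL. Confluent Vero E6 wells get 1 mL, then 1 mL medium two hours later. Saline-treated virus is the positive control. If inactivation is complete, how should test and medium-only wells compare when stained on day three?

I start with what the stain reports. Assuming it is crystal violet or similar, it shows attached cells, so anything that strips the monolayer can look like viral damage. The question is what reaches the cells when no infectious virus remains.

Despite its mild name, this transport medium is a detergent-based lysis reagent. I would check the safety sheet, but I expect lauryl sulfate at percent levels. Its monomers are small, but micelles can be largely retained by a 30 kDa membrane, especially in salt, so the filter may hold detergent alongside the virus.

Would the remainder matter? As a rough estimate, retaining just a tenth of the detergent from 1 mL of a 1% solution leaves 0.03% in the final 3 mL. Around 0.01% can already damage cultured cells, and both the starting concentration and retention could be higher. One rinse is therefore unlikely to suffice. The cells meet this material undiluted for two hours, and adding medium only halves it, with some protection from any serum arriving too late.

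Saline-treated virus shows that infectivity survives filtration, but says nothing about toxicity. Dead cells also cannot amplify surviving virus, so detergent could both mimic and conceal infection.

Even with complete inactivation, I therefore expect the test wells to be largely stripped and weakly stained, while wells given only culture medium remain confluent. Damage within hours would point to detergent. I would first process virus-free transport medium identically, expecting it to strip the cells too, then use detergent-removal resin or further washing and dilution until that control stays intact. Before claiming inactivation, I would confirm that a small virus spike is detectable in the cleaned matrix, account for recovery and dilution in the detection limit, and passage the negative cultures.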